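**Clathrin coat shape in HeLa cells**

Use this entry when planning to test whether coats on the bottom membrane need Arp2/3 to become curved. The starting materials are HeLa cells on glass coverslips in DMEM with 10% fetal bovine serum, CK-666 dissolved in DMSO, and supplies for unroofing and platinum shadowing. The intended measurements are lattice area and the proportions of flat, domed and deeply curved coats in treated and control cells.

Each replica captures coats shaped by whatever machinery was still working when the cell was unroofed. In 2–10% serum, that machinery can include abundant branched actin despite CK-666. Normal-looking coats from complete medium therefore cannot show that Arp2/3 is unnecessary.

1. Let the cells attach, then replace their medium with DMEM containing 0.1% fetal bovine serum for about 18 hours. Inhibition appears stronger at this serum level. The reason is unsettled, but you do not need it to use the procedure.

2. Treat for 4 hours with 200 µM CK-666 in L-15 containing 0.1% serum. Take care not to dilute the drug in complete medium out of habit. Together, these two steps inhibit Arp2/3 strongly in HeLa cells, although some branches remain.

3. Run control coverslips through both steps, substituting the same volume of DMSO for the drug. Flat lattices grow modestly under these control conditions, so an unstarved control would exaggerate the drug's effect.

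4. Check that the cells are still attached, then unroof, fix and shadow both groups together. Shared handling keeps preparation differences out of the comparison.

5. Score every lattice in your sampled fields for contact with branched actin, and calculate the fraction for each group. Most treated lattices should have none. Leave unbranched filaments out of the score, because CK-666 spares them. For the same reason, a bright phalloidin stain is no sign that treatment failed.

6. Measure lattice areas and classify shapes. Relative to the starved control, expect flat lattices to be bigger and more numerous, with few curved coats left.

7. Read the shape results alongside the actin score. If shapes are unchanged and branches are still widespread, log the run as inconclusive. When branches are mostly absent from treated coats, use the comparison with the starved control to answer the question.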